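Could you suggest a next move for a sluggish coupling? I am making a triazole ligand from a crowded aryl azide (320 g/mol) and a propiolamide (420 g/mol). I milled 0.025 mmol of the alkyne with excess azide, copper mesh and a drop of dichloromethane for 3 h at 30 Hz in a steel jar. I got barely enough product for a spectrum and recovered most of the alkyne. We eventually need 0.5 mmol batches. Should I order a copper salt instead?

First try the mesh with one equivalent of sodium ascorbate and 6–8 h of milling. A reductant seems pointless when the metal must be oxidized to reach Cu(I), but with crowded partners it can roughly triple the early yield, and the extra hours can double that again. It may release Cu(I) from surface oxides and keep it reduced. That explanation is unproven and the evidence is limited to a few small reactions, so check it on your pair as follows.

1. Confirm that your azide tolerates heat and impact. Remove any residual sodium azide, which forms explosive products with copper or dichloromethane.
2. Rinse the mesh with 1 M HCl, water and acetone, then dry it and cut 5 mm squares.
3. Put five 3 mm balls in a 1.5 mL steel jar. Add 10.5 mg of alkyne (0.025 mmol), 12 mg of azide (1.5 equiv), 5.0 mg of sodium ascorbate and 84 mg of mesh, which is eight times the alkyne's mass.
4. Add 26 µL of dichloromethane, or about 0.23 µL per milligram of solids including mesh. Prepare a control without ascorbate too.
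5. Mill at 30 Hz and measure conversion at 3, 6 and 8 h by NMR against an internal standard. Keep going while it climbs. Etched mesh is a qualitative sign of activation, whereas mere breakage is not.
6. Rinse the jar out with dichloromethane, wash the solution with 1 M HCl, water and brine, and run a column.

If you also try a salt, compare it with mesh at equal milling times. For 0.5 mmol, linear scaling gives 0.75 mmol of azide, 99 mg of ascorbate, about 1.7 g of mesh and 0.5 mL of liquid. That scale is untested, so approach it gradually in a larger, shielded jar and repeat the time course.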